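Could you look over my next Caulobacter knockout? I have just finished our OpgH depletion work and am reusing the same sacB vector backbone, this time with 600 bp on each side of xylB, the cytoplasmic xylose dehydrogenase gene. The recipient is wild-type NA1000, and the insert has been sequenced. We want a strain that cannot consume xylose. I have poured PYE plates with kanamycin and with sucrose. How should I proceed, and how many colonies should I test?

Use the plates you have poured. The construction medium matters when a strain has altered OpgH expression, and possibly when other envelope or osmotic functions are affected. Those strains can be unrecoverable in low-osmolarity PYE, which is why OpgH depletions are built in M2G with inducer. Your target is a cytoplasmic sugar catabolism enzyme that is dispensable in PYE, and your recipient has its normal opgH. Sharing a vector backbone does not carry the problem over.

Electroporate, recover in PYE at 30°C, and select integrants on kanamycin. Grow two independent integrants overnight without antibiotic, then plate dilutions on PYE with 3% sucrose. Patch the colonies with and without kanamycin, and test about 24 sensitive ones using primers outside both arms.

With equal arms and no growth penalty, expect roughly half to give the shorter deletion product. Restreak two positives, sequence across the junction, and check for loss of growth on xylose as the sole carbon source, with the parent alongside.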